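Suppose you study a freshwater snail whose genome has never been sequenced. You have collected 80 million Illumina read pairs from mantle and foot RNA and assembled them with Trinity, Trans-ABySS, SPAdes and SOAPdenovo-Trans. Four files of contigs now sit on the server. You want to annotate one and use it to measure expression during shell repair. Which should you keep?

It is tempting to compute one read-based score, but picking the score largely picks the winner. RSEM-EVAL follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate favors correct, lean assemblies but tolerates fragments. Their rankings can be nearly opposite. Labs report mixed results, and sometimes the scores agree, so check on your own candidates.

Remove contigs under 200 bases from every file and run both scores with identical reads. Then run BUSCO, recording single-copy, duplicated, fragmented and missing fractions separately. A completeness cutoff alone lets bloated assemblies through.

Measure full-length recovery with complete BUSCOs and known proteins covered almost entirely by one contig, since pooling contigs hides fragmentation. Measure redundancy with duplicated BUSCOs and TransRate's fraction of uncovered bases. Compare the candidates with each other, because real isoforms and paralogs also raise duplication.

For our snail, discard clearly fragmented or incomplete assemblies, then take the least redundant of those with similar completeness. Report both scores and the trade-off you made.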